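This guidance is for testing whether bile salts change bacterial motility in soft agar. The usual approach compares halos on plates with and without bile at the same agar concentration, assuming that the gels are equivalent. However, bile salts at 0.1% or 0.8% can make 0.3% LB agar less firm, and halos on those plates can be wider. The comparison may therefore overstate motility in bile by an uncertain amount.

One possible explanation for the wider halos is that a weaker gel offers less resistance. Alternatively, bile might increase spreading independently of firmness, by wetting the surface or by changing motility while it is present. Halo size alone cannot separate these possibilities.

Before the assay, compare uninoculated 0.3% agar (3 g/L) with and without your bile at assay temperature, for example by measuring how far identical small beads sink in a fixed time. If the bile gel is softer, the first thing to try is adding agar until its firmness matches the control, then comparing halos on control, unadjusted and matched plates. Extra spread that disappears with matching points to softening as the likely cause.

Never match plates by halo size, which would erase the effect being tested. Before calling any difference a change in motility, compare growth rates and film cells kept in broth with and without bile to measure their speed and motile fraction. Filming preserves exposure while removing the gel, although it misses the chemotaxis that also shapes halos.

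One way to test prior exposure is to grow cells to mid-log phase in LB with and without 0.8% bile salts, then immediately spot 5 µl onto identical bile-free 0.3% agar plates. Pre-exposed cells can spread as far as untreated ones. That outcome leaves the effect of ongoing exposure open: a response might fade once bile is removed, or there might be no motility response at all.

Softening and wider halos can occur with Difco agar and Bacto bile salts in LB, using E. coli O157:H7 at 37°C. Do not treat concentrations below 0.1% as automatically safe. The firmness check is cheap, so also run it with lower doses, other bile preparations, detergents or agars before reformulating any plates.

Equal agar concentrations are appropriate when your bile leaves firmness unchanged. By default, check firmness first, try matching it if it differs, and report wider halos as increased spreading of unresolved cause unless growth and swimming measurements support a motility change.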